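In sections of adult rat brain, an antibody to collagen IV outlines blood vessels, but the outline often fades just where astrocytes wrap them most thickly. The wrapping possibly excludes the antibody, though this is untested. Measuring only outlined vessels drops the best-covered stretches and underestimates coverage.

The general warning is that a reagent may miss whatever is best protected. If protection varies among specimens, the error varies too, and can pass for biology.

**Exercise**

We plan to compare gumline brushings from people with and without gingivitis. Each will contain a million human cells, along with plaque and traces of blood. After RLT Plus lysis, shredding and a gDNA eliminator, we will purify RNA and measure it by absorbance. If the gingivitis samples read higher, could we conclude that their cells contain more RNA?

**Solution**

We could not. Plaque is rich in bacteria, whose walls correspond to the wrapping, while lysis and DNA removal correspond to the antibody. The consequence is reversed, because what escapes here is a contaminant, so the reading would be too high. Sputum RNA retains bacterial DNA despite this column, probably because the bacteria remain unbroken. Brushings may behave likewise, and extra plaque could then imitate extra RNA.

The microscopist can switch labels, but we need to remove the hidden material. Test the sputum remedy on split brushings. Vortex one half in lysis buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and apply the supernatant to the eliminator. Bacterial RNA will remain, so compare host expression with human-specific assays. To check DNA clearance, run universal bacterial PCR without reverse transcription. If only the bead-treated half is blank, use beads throughout and avoid repeated DNase, which degrades RNA.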